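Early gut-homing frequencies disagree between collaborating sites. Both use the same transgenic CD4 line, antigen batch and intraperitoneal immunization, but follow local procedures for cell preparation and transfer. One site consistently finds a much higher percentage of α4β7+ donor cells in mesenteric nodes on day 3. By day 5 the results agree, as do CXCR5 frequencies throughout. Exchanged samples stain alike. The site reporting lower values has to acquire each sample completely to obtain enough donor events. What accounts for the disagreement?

Most likely, the sites are engrafting different numbers of transgenic cells. Having to acquire whole samples suggests that the site with lower values starts with far fewer precursors. With OT-II cells and i.p. ovalbumin/poly(I:C), transferring 50,000 or more rather than 5,000 raises the nodal α4β7+ fraction on day 3. The gap closes by day 5 and CXCR5 frequency is largely unaffected, which matches your pattern. The mechanism is unclear, and other lines or adjuvants may differ, so confirm it by titration. The sample exchange largely clears staining and instruments.

Compare the actual number of live, naive, transgene-positive cells injected. The same nominal dose can mean total splenocytes at one site and purified CD4 cells at the other. Long holding times, harsh dye labeling and missed tail veins reduce it further. Counting donors in spleen and nodes of unimmunized recipients a day after transfer will show the effective dose, with roughly 10% take being typical.

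The second possibility is a related measurement problem. When donors are scarce, a few host events in their gate dilute the α4β7+ fraction, and expansion hides this by day 5. Matching CXCR5 makes that less likely, provided its day 3 frequency is well above host background. Check by acquiring a whole sample from an immunized mouse given no cells. If there is background, use both congenic markers, a dump channel and strict doublet exclusion.

The decisive experiment is for each site to transfer 5,000 and 200,000 dye-labeled cells, with three or four mice per dose on days 3 and 5. Record absolute counts and α4β7 by division. Make the day 3 comparison in the nodes, since low-dose blood will hold too few donors to phenotype. Spleen and day 5 blood can help check whether positive cells have already left, though dose is unlikely to alter exit. If the values follow dose at both sites, you have the cause. If the gap persists at matched engraftment, compare donor CD44 and CD62L profiles and the interval before immunization, then swap preparation protocols.

For the shared study, agree on one preparation, dose and interval. Low doses are more physiological but may need magnetic enrichment early. If you choose a high dose, keep a low-dose node control on day 3. Analyze the existing day 3 data separately by site, since both results may be correct for their conditions.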